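A reaction whose products are never cleared can end up being governed by them. Consider a glucose sensor that oxidises sugar on nickel. Its readings sink with repeated use, possibly because the resulting gluconate remains attached, and even a strong electrical pretreatment fails to stop the slide.

Or consider growing an organic layer on graphite in a flow channel. Giving the reagents more time helps only up to a point, beyond which the layer thins, probably because accumulating iodine mops up the radicals needed for growth.

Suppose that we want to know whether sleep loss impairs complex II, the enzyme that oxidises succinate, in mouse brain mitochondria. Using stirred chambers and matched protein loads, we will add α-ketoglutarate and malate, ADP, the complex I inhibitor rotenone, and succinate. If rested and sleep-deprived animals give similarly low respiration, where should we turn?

Here too, the measurement follows reactions whose products stay put. Oxaloacetate is the probable counterpart of gluconate and iodine, slowing complex II and potentially concealing an impairment. Rotenone, like the pretreatment, offers an incomplete reset. Neither flow nor voltage is the answer here, since this product needs a metabolic outlet.

Turn to glutamate, which consumes oxaloacetate. What precedes rotenone still matters: α-ketoglutarate depresses brain succinate respiration by at least two fifths in comparison, and can obscure a modest deficit. Drop it, begin with 10 mM glutamate and 2 mM malate, and keep the later additions. Only then ask whether the sleep-deprived animals differ.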